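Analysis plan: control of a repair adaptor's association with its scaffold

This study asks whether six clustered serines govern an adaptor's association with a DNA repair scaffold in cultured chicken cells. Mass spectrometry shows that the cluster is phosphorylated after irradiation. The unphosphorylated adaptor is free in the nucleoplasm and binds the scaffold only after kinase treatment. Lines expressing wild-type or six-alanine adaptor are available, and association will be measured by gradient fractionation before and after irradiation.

We considered whether partial mutants are needed in the first round. They matter when phosphorylation releases a protein, because replacing a whole cluster may weaken binding, substitute for the release signal and conceal retention that fewer changes would expose. Here phosphorylation promotes binding. Losing phosphates and losing contacts would both reduce association, so looser binding could not cancel the defect. We will therefore begin with the six-alanine line alone against wild type.

The primary outcome will be adaptor signal in scaffold-containing fractions divided by total adaptor signal. We will compare the irradiation-induced increase between lines across independent cultures and report the difference with its confidence interval. Adaptor abundance, nuclear localisation and scaffold recovery will be checked in each line.

If recruitment falls, we will make smaller substitutions to locate the responsible sites and investigate whether the loss reflects missing phosphates or altered contacts. If recruitment is preserved and the interval excludes a meaningful reduction, we will conclude that these serines are not required under the conditions tested and examine other sites.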